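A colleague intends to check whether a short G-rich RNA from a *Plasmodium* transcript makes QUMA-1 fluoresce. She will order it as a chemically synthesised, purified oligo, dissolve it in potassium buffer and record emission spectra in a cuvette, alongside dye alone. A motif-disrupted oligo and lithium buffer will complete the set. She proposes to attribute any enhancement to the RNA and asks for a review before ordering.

The attribution is sound. Trouble with this dye arises in fixed *P. falciparum*, where much of the fluorescence looks nuclear and is DNase-sensitive. In that setting, whole-parasite brightness overstates RNA, and parallel DNase, RNase and buffer treatments are needed to identify the RNA contribution. Her cuvette will contain a chemically synthesised RNA, with neither a genome nor a DNA template. The parasite origin of the sequence makes no difference, and enhancement over dye alone can be assigned to the oligo.

She should keep RNA concentration, dye concentration and instrument settings the same across samples, and subtract the dye-only spectrum for each buffer. Her planned comparisons then address structure. Much brighter emission that requires both the intact motif and potassium supports quadruplex formation. The conclusion should be that the sequence can fold in solution, since the experiment does not test whether it is folded in parasites.

The plan is approved as written. She should order the oligos and run the spectra without nuclease controls.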